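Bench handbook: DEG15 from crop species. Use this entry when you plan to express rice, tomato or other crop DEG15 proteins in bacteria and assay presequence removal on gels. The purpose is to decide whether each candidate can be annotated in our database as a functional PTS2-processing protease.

1. Assay malate dehydrogenase, thiolase and citrate synthase precursors. Bacterially made Arabidopsis DEG15 reportedly cuts only the first, which an unrelated protease also matures, so crop enzymes need checking.

2. Include buffer and inactive-enzyme lanes to expose background cleavage.

3. Retest uncut precursors with non-denatured wild-type and deg15 Arabidopsis cotyledon extracts. Failure counts against a batch only when wild type alone shows that they are cleavable. Otherwise, withhold judgement and test in plants.

4. Annotate the candidate as functional when all three mature, with no product in the negative controls.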